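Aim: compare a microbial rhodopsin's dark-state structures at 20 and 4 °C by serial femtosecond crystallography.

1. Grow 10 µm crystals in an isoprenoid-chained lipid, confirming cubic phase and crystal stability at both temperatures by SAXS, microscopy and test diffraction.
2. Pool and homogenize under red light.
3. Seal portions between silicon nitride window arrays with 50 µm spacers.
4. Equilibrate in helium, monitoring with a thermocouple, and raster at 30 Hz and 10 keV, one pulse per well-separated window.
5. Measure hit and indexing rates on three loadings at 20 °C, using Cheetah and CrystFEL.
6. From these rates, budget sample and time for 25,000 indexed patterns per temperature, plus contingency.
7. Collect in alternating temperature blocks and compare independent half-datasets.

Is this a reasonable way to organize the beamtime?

The schedule depends on whether rates measured at 20 °C can predict collection at 4 °C. With monoolein, cooling could produce a lamellar or crystalline lipid phase that raises background and damages crystals. Your isoprenoid-chained lipid is suited to low temperatures, however, and step 1 confirms the phase, crystal stability and diffraction under both conditions. Cooling could also change viscosity and upset an extrusion jet, but your sample is stationary. Hit rate depends mainly on crystal density, layer thickness and beam size, which should change little between portions of one homogenized pool. A modest difference in indexing rate is what your contingency covers.

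Dehydration in helium could alter both the mesophase and the unit cell, imitating a temperature effect, but sealing the sample between windows addresses that. Helium also conducts heat well, and the thermocouple lets you follow equilibration. The 50 µm spacers leave ample clearance for 10 µm crystals, with tolerable lipid background at 10 keV. Each femtosecond pulse records diffraction before most damage develops, and using well-separated windows only once limits the spread of heat and radicals to fresh material.

Unintended illumination deserves thought because photocycle intermediates last longer in the cold. However, red-light handling causes little excitation in most microbial rhodopsins, there is no pump laser, and equilibration allows time for ordinary intermediates to decay. Nothing stated suggests an unusually red-absorbing or slowly recovering protein.

The data target is also plausible. As a rough illustration, if 10% of pulses yield an indexed pattern, each temperature needs 250,000 windows and about 2.3 hours of exposure, plus exchanges and equilibration. Your three loadings will supply the real figure. Alternating blocks keeps instrument drift from tracking temperature, while half-datasets show whether structural differences exceed noise.

I would go ahead as planned. I am fairly confident that the budget will transfer between temperatures, and the main remaining risk is that the true structural differences are too small to resolve.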